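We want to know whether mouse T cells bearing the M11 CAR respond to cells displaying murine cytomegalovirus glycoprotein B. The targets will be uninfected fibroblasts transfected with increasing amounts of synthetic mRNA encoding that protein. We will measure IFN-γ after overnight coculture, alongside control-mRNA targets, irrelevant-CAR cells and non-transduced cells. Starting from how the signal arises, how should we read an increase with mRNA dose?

CAR-dependent cytokine requires antigen, so begin by listing where antigen occurs. In an infected culture, glycoprotein B is on both cells and virions, and virions alone activate M11, making a cytokine rise ambiguous. Here it comes from a single synthetic mRNA, and the wells contain no virus.

What remains to be excluded is a response to transfection or background T-cell activity, which the planned controls cover. Run the coculture as designed, and read a rise confined to M11 with glycoprotein B targets as recognition of antigen-expressing cells.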